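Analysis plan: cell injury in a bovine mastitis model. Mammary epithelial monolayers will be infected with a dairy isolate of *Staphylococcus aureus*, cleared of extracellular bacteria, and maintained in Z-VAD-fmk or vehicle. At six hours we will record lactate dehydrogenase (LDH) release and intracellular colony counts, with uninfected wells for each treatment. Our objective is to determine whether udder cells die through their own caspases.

LDH escapes whenever membranes rupture, whichever organism's enzyme started the damage. Z-VAD-fmk also inhibits staphopain A, a staphylococcal protease that promotes apoptosis-like epithelial death, so protection could be bacterial in origin even with unchanged counts.

Because that inhibition is established only with purified enzyme, we will repeat the treatments using existing wild-type, staphopain A-deficient and complemented strains, sampling until the mutant causes measurable lysis. Protection will be 1 − (drug LDH / vehicle LDH), after subtracting uninfected values. Protection in the mutant will indicate another target. We will claim caspase dependence only if caspase knockout also protects.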